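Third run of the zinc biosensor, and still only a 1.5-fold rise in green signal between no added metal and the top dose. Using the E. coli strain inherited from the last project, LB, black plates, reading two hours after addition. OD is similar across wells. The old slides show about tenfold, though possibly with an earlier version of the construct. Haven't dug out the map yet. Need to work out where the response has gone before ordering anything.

My best bet is that background is squashing the ratio, since LB fluoresces strongly in green and a weak reporter barely clears it. I'll dig out the map first, because a degradation tag, weaker RBS or lower copy number could explain the difference from the slides.

The causes to separate, likeliest first, are these:

1. The signal is small relative to LB. If uninduced wells read close to a reporter-free strain, I'll subtract that background and recalculate. Washing into PBS and reading promptly should improve the ratio, and a low-fluorescence medium is the lasting fix.
2. LB is narrowing the zinc range. It contains roughly 10 to 20 µM zinc and also binds what I add. A high baseline that falls with 10 to 30 µM TPEN suggests the sensor is already partly on. A response still climbing at the top dose means I need more zinc.
3. Two hours is the wrong window. A stable fluorophore may need longer, while a tagged one may have peaked as zinc efflux caught up. A time course will show which.
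4. The construct or stock has changed. I'll restreak from the earliest freezer vial with selection and test three colonies. The map should also show whether the regulator, probably ZntR, comes from the plasmid or the host.

One plate should cover most of this. I'll compare LB with MOPS glucose medium, which avoids the zinc phosphate precipitation seen in M9. Starting at OD 0.1 to 0.2, I'll add zinc sulfate at 0 to 1 mM in LB and 0 to 200 µM in MOPS, in twofold steps. Medium blanks and the reporter-free host go alongside, plus TPEN and the older construct if we have them. I'll read OD and fluorescence every ten minutes for six hours at a fixed, unsaturated gain, excluding doses that slow growth.

If the corrected response is still 1.5-fold in both media, I'll check the plasmid by digest, retransform a fresh host and send it for sequencing before redesigning anything.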